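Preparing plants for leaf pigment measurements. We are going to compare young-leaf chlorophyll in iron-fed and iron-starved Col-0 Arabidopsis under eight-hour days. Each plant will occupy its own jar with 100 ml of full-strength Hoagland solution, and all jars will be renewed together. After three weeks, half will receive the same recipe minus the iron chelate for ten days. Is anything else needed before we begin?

1. Keep the planned jars. Yellowing weakens when plants are crowded or when manganese and zinc are both diluted, but one plant per 100 ml, with only iron removed, gives clear symptoms.
2. On day ten, punch equal areas from the youngest leaves, because iron deficiency shows there first.
3. Extract in acetone in the dark to protect the pigment, and calculate chlorophyll per unit area.
4. Count each jar as one replicate, since its solution is separate, and report the difference between groups as the effect of withholding iron.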